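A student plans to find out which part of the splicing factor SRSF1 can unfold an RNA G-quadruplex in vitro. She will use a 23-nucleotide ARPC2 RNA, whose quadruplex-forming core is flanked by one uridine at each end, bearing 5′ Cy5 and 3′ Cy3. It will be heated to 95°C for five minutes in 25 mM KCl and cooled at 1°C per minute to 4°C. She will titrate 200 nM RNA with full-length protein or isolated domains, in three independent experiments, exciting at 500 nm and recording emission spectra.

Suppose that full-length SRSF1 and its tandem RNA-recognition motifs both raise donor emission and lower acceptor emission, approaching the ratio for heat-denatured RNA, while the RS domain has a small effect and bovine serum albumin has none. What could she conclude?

Energy transfer from Cy3 to Cy5 falls steeply with distance. Folding into a quadruplex in potassium brings the RNA's ends together, giving strong transfer, whereas unfolding separates them, so donor emission rises as acceptor emission falls.

Could the dyes have prevented normal folding? They lie outside the guanine core, each beyond a uridine spacer, where they might shift stability somewhat but are unlikely to disrupt the stacked quartets. Moreover, the RNA starts with higher transfer than its heat-denatured form, as expected if it has folded. Every protein also meets the same labelled substrate, so a modest stability shift would not explain the difference between domains.

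She can conclude that SRSF1 unfolds the ARPC2 quadruplex in vitro and that its tandem RNA-recognition motifs are sufficient for this activity. The reciprocal emission changes, approaching the denatured ratio, indicate extensive opening, and the lack of response to albumin argues against a general effect of added protein. The RS domain does little alone and is not required for unfolding under these conditions.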